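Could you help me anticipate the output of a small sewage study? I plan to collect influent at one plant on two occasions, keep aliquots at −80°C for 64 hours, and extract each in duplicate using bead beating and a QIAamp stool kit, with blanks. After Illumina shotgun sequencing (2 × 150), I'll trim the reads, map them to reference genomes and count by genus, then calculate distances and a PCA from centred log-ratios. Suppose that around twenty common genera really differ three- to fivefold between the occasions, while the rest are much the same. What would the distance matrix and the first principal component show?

Let's put a size on the signal first. A three- to fivefold change is about 1.1 to 1.6 natural-log units. Across twenty genera, we multiply by the square root of twenty and get a Euclidean distance of roughly 5 to 7 in centred log-ratio space. Centring changes that little if we have a few hundred genera.

Could freezing hide it? Freezing and thawing can alter recovery of some organisms, but both collections get the same 64 hours at −80°C and the same extraction. A consistent genus-specific bias becomes an additive offset in log space and cancels between samples. To erase our signal, the bias would have to differ severalfold between occasions and oppose the changes in many genera. That is unlikely for influent from one plant.

We should also consider the rare genera, because low counts become noisy after taking logs. As a rough illustration, 300 genera with technical standard deviations of 0.1 to 0.2 would put duplicates about 2.5 to 5 apart, and different occasions about 6.5 to 8 apart. A long tail of near-zero counts could blur that contrast, so we filter or pool those, handle zeros consistently and inspect the blanks separately from the PCA. Our twenty common genera should be well measured.

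We therefore expect a four-by-four distance matrix with two small within-occasion distances and four larger, similar between-occasion distances. The first principal component should separate the occasions, place each duplicate pair together and carry most of the variance. Its strongest loadings should mainly be the changed genera, with increases and decreases pointing in opposite directions, while later components mostly show technical scatter. That would demonstrate a difference between these two collections, though two occasions cannot establish a trend.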